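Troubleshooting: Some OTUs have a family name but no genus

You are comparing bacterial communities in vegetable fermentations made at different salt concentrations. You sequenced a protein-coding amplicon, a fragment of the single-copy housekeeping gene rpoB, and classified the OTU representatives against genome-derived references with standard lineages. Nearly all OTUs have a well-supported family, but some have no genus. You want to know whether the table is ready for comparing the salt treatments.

This is usually a normal limit of classification, and the table can be used after routine checks.

Incomplete names call for a rebuilt taxonomy when a gene's clades cut across organismal groups, as happens with nrfA. Similar references then carry unrelated labels, assignments often fail at the phylum level, and adding the gene clade to every rank helps. Your marker, however, is rpoB, a core gene that generally follows organismal descent. The well-supported families fit that behavior. Clade prefixes would add little, so keep the standard lineages and proceed as follows.

1. Inspect the affected representatives. Remove chimeras, poor-quality sequences, and any that do not translate as RpoB.
2. Confirm that the references span the whole amplified region, and trim them to it.
3. Check that genus names come from one taxonomy release. The former genus Lactobacillus has been divided, and mixing old and new names can split votes for a single organism.
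4. Search the unresolved sequences against a broader genome collection. If close relatives are missing from your references, add them with their ordinary lineages.
5. Rerun the classifier with your usual bootstrap cutoff, such as 80. Before lowering it, classify held-out references and count the wrong genus calls, because a permissive cutoff gives more names at the cost of more errors.
6. Report the remaining OTUs at their deepest supported rank, for example as unclassified Lactobacillaceae. A short fragment may not separate neighboring genera, or the organism may have no sequenced close relative. Place any OTU central to your conclusions on a reference tree.
7. Compare the salt treatments using the full OTU table, with independent fermentation vessels as replicates. Keep OTUs that lack a genus, since their counts remain informative.

The usual reading applies here: the family is supported, and the genus is unresolved.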